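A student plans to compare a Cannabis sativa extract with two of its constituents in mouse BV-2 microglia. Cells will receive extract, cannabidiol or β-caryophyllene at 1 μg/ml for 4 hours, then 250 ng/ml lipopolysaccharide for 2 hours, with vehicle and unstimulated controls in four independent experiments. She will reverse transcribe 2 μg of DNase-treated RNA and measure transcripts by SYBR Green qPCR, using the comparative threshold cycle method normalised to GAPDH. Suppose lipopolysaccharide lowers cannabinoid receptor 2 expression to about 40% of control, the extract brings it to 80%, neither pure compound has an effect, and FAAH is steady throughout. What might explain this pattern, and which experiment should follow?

The readout is the abundance of amplifiable receptor cDNA relative to GAPDH, so a change in the denominator could imitate regulation. Lipopolysaccharide does promote glycolysis in microglia. If receptor mRNA were actually constant, however, GAPDH would have to rise 2.5-fold within two hours, and the extract would have to halve that raised level. This is a large, fast change for an abundant transcript. FAAH would also appear to fall to 40% and recover, unless it happened to track GAPDH exactly. Its steadiness argues strongly against this explanation, and raw GAPDH threshold cycles from the equal RNA inputs would reveal the required shift of about 1.3 cycles.

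SYBR Green also reports primer dimers and products from genomic DNA, which could prop up a weak signal. These would have to contribute about half the signal specifically in extract-treated samples. DNase treatment and a shared workflow make that unlikely, and melt curves and reactions without reverse transcriptase would expose it.

The likeliest reading is therefore that lipopolysaccharide lowers receptor mRNA and the extract prevents about two thirds of the fall. Another constituent could be responsible, or several could act together. Each pure compound was also tested at a higher concentration than the extract supplies, so a bell-shaped dose response remains possible. The extract might raise receptor expression independently or dampen lipopolysaccharide signalling generally. The pattern alone establishes neither synergy nor a change in receptor protein.

The next experiment should compare the extract with cannabidiol and β-caryophyllene, alone and combined at their measured concentrations in the extract, each with and without lipopolysaccharide. Measuring TNF-α mRNA alongside would show whether the whole inflammatory response is blunted. Rescue by one compound would point to dose, while rescue only by the pair would indicate joint action. If only the extract works, fractionation and add-back should follow to identify the missing constituents.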